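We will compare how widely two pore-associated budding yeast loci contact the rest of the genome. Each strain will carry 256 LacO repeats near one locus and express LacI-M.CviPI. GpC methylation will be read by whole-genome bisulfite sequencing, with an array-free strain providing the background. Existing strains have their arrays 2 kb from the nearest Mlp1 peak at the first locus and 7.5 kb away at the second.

Before comparing loci, we will rebuild the first strain with its array about 7.5 kb from the nearest Mlp1 peak, checking both directions. At 2 kb, tethering probably restricts movement, and distant contacts can be undercounted several-fold or more despite normal local methylation. Bisulfite sequencing cannot recover marks that were never deposited, so the existing strains could show a difference caused by placement alone.

We will compare counts only at matched spacing and report that spacing. Because insertion context may also matter, we will check any difference with another similarly spaced insertion.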